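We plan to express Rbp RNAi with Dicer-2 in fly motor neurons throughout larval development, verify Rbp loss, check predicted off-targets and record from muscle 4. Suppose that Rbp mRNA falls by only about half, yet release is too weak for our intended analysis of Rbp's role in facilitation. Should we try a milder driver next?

Best answer: Adjusting the dose assumes that the whole defect comes from the thing you aimed at. But an alteration can reach connected functions, making its target seem unusually indispensable. Disabling proofreading in the enzyme that attaches isoleucine to transfer RNA can slow attachment too, and nobody knows why.

You might conclude that release is exquisitely sensitive to Rbp when several proteins are in short supply. Rbp RNAi roughly halves unc-13 mRNA, removes about two thirds of synaptic Unc-13A, and lowers cac and Rim. Your checks would miss that, and a milder driver needn't avoid it.

First measure those three transcripts in sorted neurons against matched controls, and sum Unc-13A staining within Brp-marked active zones. If it is reduced, restore it, or find a perturbation that spares it, before attributing altered facilitation to Rbp.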